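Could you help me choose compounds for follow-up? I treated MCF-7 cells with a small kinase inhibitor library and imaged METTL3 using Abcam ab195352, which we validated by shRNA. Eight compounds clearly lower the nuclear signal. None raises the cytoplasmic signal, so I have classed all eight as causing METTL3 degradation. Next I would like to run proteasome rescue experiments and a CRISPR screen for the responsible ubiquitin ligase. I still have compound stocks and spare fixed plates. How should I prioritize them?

First find out whether these compounds remove METTL3 or relocate it. In immunofluorescence, ab195352 largely misses the cytoplasmic pool, so either event can give a dim nucleus and an empty cytoplasm. Your shRNA control shows that the visible signal is METTL3, but says nothing about protein that goes unstained. Reanalyzing the images cannot recover it.

1. Change the imaging antibody to Proteintech 15073-1-AP, which detects both pools. Pick the dilution that best distinguishes control from shRNA cells in each compartment, so that haze is not scored as protein.

2. Include cells expected to have cytoplasmic METTL3. Try 5 mM aspirin with 3 mM nicotinamide for 24 hours, which can cause this shift in breast cancer cells.

3. Fractionate cultures given vehicle, that positive control or each hit. Blot whole-cell, nuclear and cytoplasmic lysates for METTL3, lamin B1 and tubulin. Your Abcam stock is fine here because it sees both pools on denaturing blots.

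4. If you can, express tagged METTL3 in the shRNA line from a resistant construct. Tag and METTL3 staining should shift together under your fixation.

5. Once the positive control shows cytoplasmic staining, stain the spare plates. Subtract each compartment's background from its mean, divide nuclear by cytoplasmic signal per cell, and keep both values. Rescore every compound, since cytoplasmic gains may have been overlooked.

6. Send compounds that lower whole-cell METTL3 to proteasome rescue, and take those that are rescued into the ligase screen. Compounds that raise cytoplasmic METTL3 with the total unchanged belong in a localization project. Some may do both.

Expect blots and images to agree in direction, though not numerically. The evidence for this blind spot comes from a single laboratory, so steps 3 and 4 also serve as your own test of it.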